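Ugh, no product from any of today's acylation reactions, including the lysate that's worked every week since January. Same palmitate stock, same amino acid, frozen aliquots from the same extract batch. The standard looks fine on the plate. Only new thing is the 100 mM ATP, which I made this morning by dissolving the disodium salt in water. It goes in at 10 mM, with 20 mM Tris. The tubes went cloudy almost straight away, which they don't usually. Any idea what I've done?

Almost certainly the ATP has acidified your reactions. Disodium ATP in water sits at around pH 3, and 10 mM is enough to overwhelm 20 mM Tris. Low pH stops the enzyme and precipitates both protein and palmitic acid, which explains the instant cloudiness.

To confirm it, spot a failed reaction on pH paper, or mix just buffer and ATP at the usual concentrations and measure that. Then fix it as follows:

- Bring the stock to pH 7 to 7.5 with NaOH, on ice. Expect roughly 1.5 to 2 equivalents, so 150 to 200 µL of 1 M NaOH per mL, adding the last part slowly. Allow for the dilution, then freeze aliquots. This morning's stock should be fine if it has stayed cold.
- Raise the Tris to 50 to 100 mM at your usual pH for more margin.
- Check the pH of the complete mix before adding a fresh lysate aliquot. Today's tubes probably aren't recoverable.

Run your reliable lysate first, alongside some old ATP if any is left. If the pH is right and it still clouds, leave out components one at a time, starting with magnesium, which can precipitate palmitate. If it stays clear but inactive, check the ATP concentration at 259 nm (extinction coefficient 15.4 per mM per cm) and try another bottle.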